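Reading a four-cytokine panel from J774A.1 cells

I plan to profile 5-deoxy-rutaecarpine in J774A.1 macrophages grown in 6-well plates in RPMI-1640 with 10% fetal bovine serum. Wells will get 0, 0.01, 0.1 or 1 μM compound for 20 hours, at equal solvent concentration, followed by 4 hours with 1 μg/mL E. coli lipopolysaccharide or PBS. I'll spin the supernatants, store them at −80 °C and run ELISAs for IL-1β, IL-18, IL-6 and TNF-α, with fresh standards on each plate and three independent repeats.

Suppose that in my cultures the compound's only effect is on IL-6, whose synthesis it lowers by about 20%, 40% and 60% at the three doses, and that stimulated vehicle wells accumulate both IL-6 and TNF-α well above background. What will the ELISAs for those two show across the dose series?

The comparison depends on treated and vehicle wells differing only in how much cytokine each cell makes. One possible difference is cell number, since a compound that killed macrophages, alone or with lipopolysaccharide, would also lower IL-6. However, mimicking your top dose would take the loss of roughly 60% of the producing cells, and that should pull TNF-α down too. You have stipulated that IL-6 synthesis is the only thing affected, so killing cannot explain this result. In the real experiment, steady TNF-α and a parallel viability measurement would support that assumption.

The other issue is whether the samples and standards are read on the same terms. Stimulated macrophage supernatants can contain nanograms per millilitre of these cytokines, whereas many kits top out at around 0.5 to 2 ng/mL. Reading above the curve would compress the IL-6 differences and could make TNF-α look flat for the wrong reason. A pilot dilution of stimulated vehicle supernatant handles this routinely. Serum and solvent are the same across wells, so their proportional effects should cancel at a common dilution, and standards in a matching matrix will protect the absolute values. Because the compound has been present for 20 hours before stimulation, and nearly all the IL-6 accumulates afterwards, the amount in the medium should track synthesis closely.

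You should see IL-6 at about 80%, 60% and 40% of the stimulated vehicle value at 0.01, 0.1 and 1 μM, respectively, while TNF-α stays near 100% at every dose. Those percentages apply to concentrations interpolated from the standard curve, and the PBS wells should remain low for both cytokines. The design should show the selective, dose-dependent fall in IL-6 that you describe.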